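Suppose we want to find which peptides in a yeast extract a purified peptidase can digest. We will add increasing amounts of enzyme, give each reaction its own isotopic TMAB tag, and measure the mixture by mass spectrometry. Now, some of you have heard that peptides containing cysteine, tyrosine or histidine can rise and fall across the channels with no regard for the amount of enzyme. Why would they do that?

Ordinarily we read a smaller peak as digestion, but that credits the enzyme with every loss, and for these peptides it can produce false substrates. The irregular behavior is familiar from bench work on tryptic libraries treated with carboxypeptidase D and labeled at pH 9.5. Those samples also contain iodinated tyrosine and histidine, and cyanylated cysteine.

The likely explanation is that impurities in the tags make these modifications, using up different amounts of the original peptide in each tube. That account is unproven, but our response does not rest on it. We set aside every peptide with any of the three residues, including the ordinary, unmodified peak. This is serviceable, though it has no demonstrated advantage over analyzing everything.

Our yeast extract may or may not be affected, so we keep the exclusion as a precaution and switch tags between replicates to see whether losses follow tag or enzyme. We then calculate one minus the treated-to-control ratio for the remaining peptides, and report that preferences for cysteine, tyrosine and histidine went untested.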